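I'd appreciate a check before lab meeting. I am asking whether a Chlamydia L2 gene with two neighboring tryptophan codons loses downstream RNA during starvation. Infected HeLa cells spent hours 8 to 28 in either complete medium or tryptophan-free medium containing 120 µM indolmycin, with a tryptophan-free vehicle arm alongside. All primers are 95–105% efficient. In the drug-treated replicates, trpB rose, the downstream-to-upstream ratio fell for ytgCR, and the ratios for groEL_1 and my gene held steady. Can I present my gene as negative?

Yes. A flat ratio is doubtful when it comes from medium withdrawal backed only by trpRBA induction or persistence, since both can occur without ytgCR polarity. Your indolmycin samples show the ytgCR drop itself, so the treatment was harsh enough and the assay could detect the effect.

Analyze as usual. Calculate 2^(Ct5′ − Ct3′) for each biological replicate, and plot the change from control with its confidence interval beside ytgCR and groEL_1. State that your gene showed no detectable polarity under these conditions. Adjacent tryptophan codons do not guarantee a response.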